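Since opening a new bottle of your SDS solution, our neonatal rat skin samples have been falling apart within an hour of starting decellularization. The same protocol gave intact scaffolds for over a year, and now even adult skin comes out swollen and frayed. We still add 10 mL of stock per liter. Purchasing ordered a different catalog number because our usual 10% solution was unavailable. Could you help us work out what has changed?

The likeliest explanation is that the replacement is a 20% SDS solution, the other common stock strength. Your 10 mL per liter used to give 0.1% and would now give 0.2%, which could explain both the disintegrating neonatal skin and the swollen adult samples. Please check the concentration on the label or certificate of analysis. If it says 20%, use 5 mL per liter and discard any working solution already made from it.

If it says 10%, check whether the product contains buffer or other additives, and compare the pH of your working solution with your usual value, since strongly acidic or alkaline conditions swell collagen. In that case, switch to plain SDS in water. Also confirm that the bath is at its usual temperature, particularly if anyone has been warming the stock to dissolve precipitate.

To confirm the fix, split one skin sample between 5 and 10 mL per liter of the new stock and a 0.1% control made from old stock or powder, inspecting every 15 minutes. If 5 mL matches the control, you can carry on. If only the control survives, use that preparation and send us the new bottle's catalog and lot numbers.

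Scaffolds that have already frayed should be discarded. Writing the final SDS percentage into the protocol will protect against future substitutions.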